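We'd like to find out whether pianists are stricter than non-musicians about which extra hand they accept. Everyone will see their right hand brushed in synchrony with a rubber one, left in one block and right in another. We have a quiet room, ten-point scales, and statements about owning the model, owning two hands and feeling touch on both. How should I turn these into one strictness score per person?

Be careful about reducing several kinds of response to one number. Any response that ignores your manipulation will flatten the contrast carried by the others. In cell culture, the protection given by a resting state looks smaller when the comparison group blends cells that keep dividing with cells that have since stopped. The contrast is clearer once those are separated.

Your blend would contain ownership and double touch. Including touch would probably compress the left-right differences, and with them any gap between your groups, so you could miss a real effect of training.

A wrong-sided hand is owned less, yet can produce about as much double touch when the real hand is visible. Define strictness as right-model minus left-model ownership, using only ownership statements that mention neither side, and compare that difference between groups. Analyse touch on its own, since evidence for its stability is thin and pianists might differ.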